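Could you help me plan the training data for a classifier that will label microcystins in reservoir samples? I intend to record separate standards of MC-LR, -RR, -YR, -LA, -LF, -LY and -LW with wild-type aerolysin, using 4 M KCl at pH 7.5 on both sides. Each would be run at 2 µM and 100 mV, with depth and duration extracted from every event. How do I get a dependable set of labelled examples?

Change the loading first, because the classifier will learn whatever event shapes you give it. At 2 µM, MC-LR gives two-level blockades that often fail to clear, and MC-LY and MC-LW already do so at 50 nM. A depth averaged across two levels would misrepresent the clean events you later want to recognise.

Prepare MC-LY and MC-LW at no more than 25 nM in the chamber, and the other five at 50 nM. Record all standards and samples at 160 mV, where depth distinguishes all seven. At 100 mV, the hydrophobic MC-LF, -LY and -LW give events too long and scarce for reliable histograms, although that evidence is qualitative. MC-RR forms two populations at 160 mV, so give both the same label.

Inspect raw traces before extracting features, and dilute any standard showing two levels. If a class has few examples but they are clean and clear promptly, try a longer recording.

Finally, record each reservoir sample before and after dilution at fixed salt and voltage. Whenever the stepped or uncleared fraction drops, give the classifier the diluted recording.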